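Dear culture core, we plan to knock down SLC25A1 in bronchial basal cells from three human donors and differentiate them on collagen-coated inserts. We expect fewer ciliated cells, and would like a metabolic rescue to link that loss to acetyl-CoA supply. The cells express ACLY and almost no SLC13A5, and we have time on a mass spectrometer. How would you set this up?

Your rescue has to replace something made by a particular pathway, and there is more than one way to make it. Alternative sources probably feed functionally separate supplies inside a cell, which become indistinguishable once it is extracted.

The tempting source here is acetate, converted by ACSS2. Your spectrometer would report more acetyl-CoA, the cilia would fail to return, and you might discard a correct hypothesis. In airway cells short of exported citrate, that bypass actually deepens the ciliation defect, so it can't stand in for the citrate-ACLY route.

We would put back citrate itself. We will express SLC13A5 to admit it, split each donor's knockdown cells into cultures with and without citrate, and use your instrument time to verify that citrate rises inside them. The combination should rescue partially, and the transporter alone should not. We will judge that by FOXJ1 promoter accessibility and H3K27 acetylation around day 2 after airlift, then by ciliated area and FOXJ1 mRNA at three weeks.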